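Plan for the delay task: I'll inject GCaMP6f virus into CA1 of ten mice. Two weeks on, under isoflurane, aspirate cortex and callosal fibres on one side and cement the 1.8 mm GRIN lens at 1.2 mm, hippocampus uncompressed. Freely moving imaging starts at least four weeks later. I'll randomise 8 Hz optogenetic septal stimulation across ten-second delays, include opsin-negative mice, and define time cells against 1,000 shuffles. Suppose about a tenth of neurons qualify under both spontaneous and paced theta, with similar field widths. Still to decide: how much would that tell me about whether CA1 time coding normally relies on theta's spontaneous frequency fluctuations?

From a CA1 neuron's position, the roughest period comes early. It experiences anaesthesia, loss of the overlying tissue and inflammation beside the lens. It then has at least four weeks to recover, uncompressed, with its septal, CA3 and entorhinal inputs largely preserved. For surgery to explain your result, it would have to replace a fluctuation-dependent timing mechanism with an independent one that produces ordinary-looking fields. That is unlikely, and both trial types share the same recovered tissue.

Next the mouse enters the delay. If it walks or actively explores, the neuron receives theta whose frequency wanders with speed and arousal, and pacing replaces this with about eighty evenly spaced cycles. If it sits or grooms, there may be little theta to regularise. Your comparison therefore rests on theta being present and actually captured. Septal stimulation usually entrains it well, but because 8 Hz lies within the natural range, use the field potential to show phase locking and a narrower frequency distribution at comparable movement. Randomised trials and opsin-negative mice deal with drift and the light itself.

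Finally, the neuron's spikes reach you as calcium signals lasting hundreds of milliseconds. That is adequate for fields lasting a second or more, but hides changes in theta phase. The cell could also shift its field, or give way to another cell, without changing the overall fraction or width. You can test this with the same data by comparing field positions and training a time decoder on spontaneous trials, then testing it on paced ones.

With entrainment shown, your result would be good evidence that spontaneous frequency fluctuations are not needed to generate seconds-scale CA1 time fields of normal prevalence and width in this task. Successful cross-decoding would extend that to preservation of the same code. It would leave open whether theta itself, or spike timing within its cycles, is required.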